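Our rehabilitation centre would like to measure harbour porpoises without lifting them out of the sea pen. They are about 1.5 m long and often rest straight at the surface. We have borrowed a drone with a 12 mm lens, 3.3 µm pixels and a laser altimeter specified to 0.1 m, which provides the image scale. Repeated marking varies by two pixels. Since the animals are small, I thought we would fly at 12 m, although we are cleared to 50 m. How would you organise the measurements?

I would let the altimeter's performance over your pen decide the height. Tilt and stray readings can raise its error to several times the specification. If it is 0.35 m, flying at 12 m puts about 3% error into length, while marking contributes under 0.5%.

The balance is CV² = (s/H)² + (kpH/(fL))² + c². CV is relative standard deviation, k is marking error in pixels, and c is variation unrelated to height. Height H, height error s, pixel pitch p, focal length f and animal length L are in metres.

The minimum lies at H = √(Lfs/(kp)), provisionally 31 m for you, which could nearly halve the scatter. Your wide lens and small animals put this below the 45 m suited to dolphins with a 25 mm lens.

My value for s is tentative, so measure yours. Calibrate the lens and photograph a floating 1.5 m plank in separate hovers from 12 to 45 m. Smooth bad readings, correct tilt for a fixed laser, and fit s and c. Recalculate the height, then check bias and spread on new flights, making sure snouts and fluke notches remain visible.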